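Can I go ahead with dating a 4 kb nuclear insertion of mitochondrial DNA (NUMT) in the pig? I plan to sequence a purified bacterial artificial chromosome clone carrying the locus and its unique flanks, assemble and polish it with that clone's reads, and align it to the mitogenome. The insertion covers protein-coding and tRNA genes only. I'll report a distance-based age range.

The usual objection is that the fast-changing control region distorts the clock, but your insertion doesn't include it.

Dating from a consensus does resemble a risky case, in which a rare sequence is assembled alongside a common near-copy and may acquire its bases. That is probably why a correctly placed pig NUMT of about 90% identity can read as 98% in a whole-genome assembly and look roughly five times too young. Such copies need their identity compared across independent assemblies.

Overwriting requires true mitochondrial reads in the input, however. Yours come from a single nuclear fragment propagated in bacteria, which have no mitochondria, so nothing is there to outvote it.

Go ahead as planned. Divide the Kimura distance by the sum of the nuclear rate and the mitochondrial rate for that segment if the insertion is old, use the ancestral-mitogenome method if it is recent, and report your range.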